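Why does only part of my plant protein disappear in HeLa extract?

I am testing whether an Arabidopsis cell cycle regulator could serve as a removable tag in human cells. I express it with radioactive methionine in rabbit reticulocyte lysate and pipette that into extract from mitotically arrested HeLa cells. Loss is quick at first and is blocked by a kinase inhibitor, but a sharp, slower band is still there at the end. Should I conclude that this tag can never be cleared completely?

Not yet, because your translation mix may have helped create the survivors. Reticulocyte kinases can add phosphates before the assay begins. When a few phosphates mark a protein for destruction and many shield it, preloaded molecules reach safety sooner. This rests on a single muscle transcription factor in frog egg extract, so you need to test whether it holds in your system.

Divide a fresh translation. Leave half alone, and give the rest 30 minutes at 37°C with agarose-bound alkaline phosphatase, titrated until only the fastest band is left. Avoid the soluble enzyme, which would follow your protein into the extract. Put both halves through 6 kDa desalting spin columns in 20 mM Tris-HCl, pH 7.5, to clear out beads and unincorporated methionine.

Assay matched counts and lysate volumes in the same HeLa extract, totaling every band relative to time zero. A delayed upper band and a lower endpoint after treatment mean that you underestimated clearance. If the curves overlap, you can omit the beads. Either way, check the tag in living cells.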